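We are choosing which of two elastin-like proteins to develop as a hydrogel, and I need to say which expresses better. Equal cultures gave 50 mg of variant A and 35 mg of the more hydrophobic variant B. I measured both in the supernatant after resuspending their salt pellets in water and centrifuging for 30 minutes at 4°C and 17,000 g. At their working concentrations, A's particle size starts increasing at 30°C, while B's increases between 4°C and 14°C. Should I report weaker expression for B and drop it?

Hold off, because the centrifugation could account for that whole gap. A is far below its transition at 4°C, whereas B is just entering its own. A protein in that state stays mostly in the supernatant but loses ground as the spin continues, by something like a third over half an hour.

Back-calculate with input = supernatant mass ÷ (1 − loss). For B, 35 ÷ 0.65 is about 54 mg, which is comparable to A. That correction is only a rough guide and varies with construct and rotor, so measure it before reporting anything.

Divide fresh resuspensions into aliquots and centrifuge them for 2, 10 and 30 minutes, noting each final temperature. Run pellets beside supernatants on a gel and scale the band intensities by dilution and fraction volume. Compare the variants on the sum of both fractions. The pellet's share of that sum is your loss.

Then judge B's practical yield using the briefest run that removes contaminants, where around four-fifths may survive. Avoid reaching for 4 M urea to keep B dissolved, as warming may then fail to bring it down.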